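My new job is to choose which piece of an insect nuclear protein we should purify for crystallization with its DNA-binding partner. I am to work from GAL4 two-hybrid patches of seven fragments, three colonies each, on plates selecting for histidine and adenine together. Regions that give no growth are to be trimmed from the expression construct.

Three blanks cannot justify trimming. Some real binders activate just 5–20% of colonies, and ours may do likewise. At 10%, three picks miss nearly three times in four.

I'll first patch about 100 individual colonies of the intact pair, and 100 for each empty-vector control, then compare counts with Fisher's exact test. If a minority beats background, I'll try tallying responders among 50–100 colonies per fragment, checking rare ones by retransformation and pull-down. Until those counts are in, every region stays in the construct.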